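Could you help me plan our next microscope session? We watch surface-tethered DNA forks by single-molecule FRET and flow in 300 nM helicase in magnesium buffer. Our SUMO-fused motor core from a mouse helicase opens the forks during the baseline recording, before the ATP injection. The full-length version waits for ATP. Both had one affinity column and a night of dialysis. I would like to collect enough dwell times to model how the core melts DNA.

Traces like these can arise when a motor reaches the flow cell still carrying nucleotide from the expression host. Constructs can differ in what they retain, so your full-length control does not exclude this. More dwell times could simply give you a precise model of a misidentified reaction. I would use the following order.

Before booking the microscope, take spectra of both stocks against dialysis buffer. An A260/A280 near 1 for the core, compared with the usual 0.6 for protein, would suggest nucleotide or nucleic acid.

Next, keep part of the core untouched and give the rest repeated buffer changes until its ratio stabilizes around 0.6. Check its integrity by SDS-PAGE, and look for nucleic acid if the ratio stays elevated.

Then record four fresh channels at 300 nM protein, covering each sample with and without ATP. If extra dialysis silences the baseline and ATP revives opening, your result is consistent with retained nucleotide. Silence in both suggests damage. Continued opening justifies pursuing passive melting or cleavage.

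Nobody knows how widespread this retention is, so those four channels are your real evidence.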